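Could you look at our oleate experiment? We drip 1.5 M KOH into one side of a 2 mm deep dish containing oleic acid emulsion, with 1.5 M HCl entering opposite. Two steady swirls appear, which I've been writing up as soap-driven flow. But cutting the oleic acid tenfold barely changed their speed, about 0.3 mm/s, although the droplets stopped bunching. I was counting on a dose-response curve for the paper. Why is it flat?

My best bet is that density differences drive the swirls. Your KOH (about 1.07 g/mL) and HCl (1.02) both sink and spread, which can easily produce 0.3 mm/s at that depth. The soap may control only the bunching.

Run it without oleic acid, using tracer beads and a clean dish. If the swirls persist, substitute roughly density-matched KCl feeds (1.5 M for the base, 0.5 M for the acid). Similar swirls implicate buoyancy or the dripping itself, and plain water feeds will separate those. Halving the depth should also slow buoyant flow sharply.

If the swirls need oleic acid, both doses may saturate the surface, so try hundredfold and thousandfold dilutions.

Hold off on writing "soap-driven", and measure bunching against concentration, since that may be your dose-response curve.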